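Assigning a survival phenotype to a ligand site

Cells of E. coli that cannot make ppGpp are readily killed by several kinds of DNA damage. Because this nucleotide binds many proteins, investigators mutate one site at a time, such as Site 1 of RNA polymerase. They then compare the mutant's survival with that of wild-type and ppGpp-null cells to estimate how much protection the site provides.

The estimate depends heavily on which contacts are removed. The traditional allele (β′ R362A R417A K615A, ωΔ2–5) mainly targets phosphate contacts, leaves guanine recognition largely intact, and can greatly understate the site's importance. Use β′ K615A I619A D622A Q623A and keep ω unchanged. This disrupts the guanine pocket and makes cells almost as sensitive as those lacking ppGpp. Before attributing any weak phenotype to redundancy, confirm loss of binding by mixing radiolabeled ppGpp with increasing amounts of purified wild-type or mutant elongation complexes and spotting the mixtures onto nitrocellulose.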